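Whatever we attach to a molecule can alter what it interacts with.

Inactive Parkin, an enzyme, normally gathers poorly on damaged mitochondria. Give it a tag that pairs with itself and it accumulates visibly, probably because each docked molecule brings a partner. Its catalytic activity then wrongly appears unnecessary for recruitment.

Similarly, a probe for finding a compound's RNA target can collect so much unrelated RNA that the target disappears. Its built-in capture tag or linker is probably sticky, and adding the tag after the probe has bonded avoids this.

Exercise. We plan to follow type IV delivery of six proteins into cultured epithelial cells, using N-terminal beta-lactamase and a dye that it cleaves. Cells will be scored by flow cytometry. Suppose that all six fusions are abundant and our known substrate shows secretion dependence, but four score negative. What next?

Solution. Here too, one tagged form supplies each verdict, and the tag may have changed its carrier's contacts. Beta-lactamase would more plausibly block a contact than add one, making us undercount substrates. Since it must travel with the protein, we can't attach it afterwards, but we can move it.

With the CyaA reporter, efficient delivery sometimes requires a C-terminal fusion, despite the usual C-terminal signal, and proteins with a common domain can differ. Suspect the same here. Mark the four inconclusive, build their C-terminal fusions, confirm expression, and test both orientations in wild type and a secretion mutant. Screen future candidates both ways from the outset.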